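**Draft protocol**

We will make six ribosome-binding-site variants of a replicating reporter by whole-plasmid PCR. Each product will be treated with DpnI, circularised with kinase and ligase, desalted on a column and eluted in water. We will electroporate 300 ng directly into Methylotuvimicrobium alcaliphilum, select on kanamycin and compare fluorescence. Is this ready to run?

**Comments**

Ligation salts would normally raise fears of arcing, but the column removes them.

More important, this DNA will reach its recipient without ever having been inside a cell. It therefore lacks the methyl groups that a host would add, and some bacteria reject such DNA, probably because those groups shield sites from their nucleases.

Your PCR products are unmethylated, and DpnI destroys the methylated template. I suspect that the plates will be empty and the ligation will be blamed, although that is an extrapolation from plasmids grown in E. coli. Those can fail completely in M. alcaliphilum when their host lacks Dcm or both Dam and Dcm, so electroporate DNA from a host that has both.

1. Transform each ligation into TOP10 or DH10B.
2. Purify and sequence each variant, then electroporate about 1 µg of that preparation, since 300 ng is probably too little.
3. Include a known replicating vector from the same host and a no-DNA control.
4. To test the shortcut, pulse one direct ligation in parallel, and confirm any colonies by PCR.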